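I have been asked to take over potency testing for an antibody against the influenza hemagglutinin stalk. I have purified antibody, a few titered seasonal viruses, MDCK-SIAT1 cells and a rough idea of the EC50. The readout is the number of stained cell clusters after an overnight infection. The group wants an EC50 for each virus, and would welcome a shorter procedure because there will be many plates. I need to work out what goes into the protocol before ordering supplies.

I should keep antibody in the overlay and, if something has to go, cut the preincubation. My instinct would have been to let a fusion blocker coat the virions and then use plain overlay. But I am counting clusters, and a cluster needs spread as well as entry. Antibody that stays overnight can keep an infected cell from ever becoming a countable focus, perhaps because the stalk is easier to reach on cells than on virions. If I wash it away, my EC50s could come out something like ten times higher.

For the bench work, I will adsorb virus to confluent monolayers in 24-well plates for an hour at 37°C, using enough for 30 to 60 foci per well. Then I will swap the inoculum for 0.5% Avicel with antibody, making sure it is at full concentration after mixing. I want about eight threefold dilutions centered on the EC50 expected under continuous exposure. At 16 to 20 hours, I will stain for nucleoprotein.

I am fixing the counting rule now at five or more infected cells. If I scored single cells, infections that the antibody had contained would count as failures. Percent inhibition is 100 × (1 − treated foci / untreated foci), and fitting that against log concentration gives me the EC50.

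Can I trust the shorter version? Its basis is narrow, just one antibody and one cell line, and the mechanism is an inference. I will first run continuous, overlay-only and washout exposure side by side in triplicate for each subtype, extending washout to about 100 times the usual EC50. Then I will divide each EC50 by the continuous value. An overlay-only ratio within replicate variation of one lets me drop preincubation, while a large washout ratio tells me the antibody is needed during replication.

Every number I hand over will carry its antibody timing and focus definition. If the group later asks about entry itself, I will need preincubation and a single-cycle readout.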